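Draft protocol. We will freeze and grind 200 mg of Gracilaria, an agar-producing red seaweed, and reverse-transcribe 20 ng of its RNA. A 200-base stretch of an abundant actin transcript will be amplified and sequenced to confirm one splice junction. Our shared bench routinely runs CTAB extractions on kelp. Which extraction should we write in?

Comments. Borrowing a lengthy cleanup from another material can waste a fragile target. Agar producers give roughly four or more times as much RNA with guanidine and a silica column as with CTAB, probably because faster handling loses less.

That loss matters when an experiment needs plenty of RNA, or long molecules. You need 20 ng, and even a poor CTAB yield is a few hundred. Recovering fewer copies cannot change the sequence across the junction, so the routine method will serve.

1. Extract with CTAB and chloroform alongside the kelp.
2. Precipitate with lithium chloride, wash and redissolve.
3. Treat with DNase and reverse-transcribe 20 ng.
4. Amplify and sequence as planned.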